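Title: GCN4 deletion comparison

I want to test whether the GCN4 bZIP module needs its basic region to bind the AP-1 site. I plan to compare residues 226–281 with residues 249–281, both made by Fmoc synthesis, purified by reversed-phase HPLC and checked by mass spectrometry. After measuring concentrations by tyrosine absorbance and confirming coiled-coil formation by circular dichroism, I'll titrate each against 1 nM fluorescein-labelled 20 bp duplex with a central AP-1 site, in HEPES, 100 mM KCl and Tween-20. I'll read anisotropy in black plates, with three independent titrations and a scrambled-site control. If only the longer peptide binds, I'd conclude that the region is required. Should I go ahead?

The comparison depends on the deletion removing the DNA contacts while leaving a working dimerization domain. Residues 249–281 contain the whole leucine zipper, which folds on its own, and your circular dichroism will check that. The zipper may be partly dissociated at nanomolar concentrations even if it looks folded in the cuvette, but both peptides share that equilibrium. Stabilization of the longer dimer by DNA is part of the binding you are testing.

Concentration measurement would be a problem if the truncation removed the only chromophore. However, the tyrosine at position 265 lies within the zipper, so both peptides retain it. Residual trifluoroacetate from purification adds to the powder's weight but should not distort that absorbance reading, and it should be well buffered at ordinary titration concentrations.

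Could the shorter peptide bind without being seen? Its dimer is roughly 8 kDa against roughly 13 kDa for the duplex, so binding should slow tumbling appreciably. Fluorescein's local motion can dampen the response, but a clear signal with the longer peptide would show that the probe reports complex formation. Adsorption is limited by the Tween-20, and the scrambled duplex will distinguish site recognition from general electrostatic attraction at 100 mM KCl. Very tight binding could make 1 nM probe too high for a precise dissociation constant, but that would not undermine a comparison of binding with no binding.

I would go ahead as planned, and I am confident that the risk of a misleading result is low. If the longer peptide prefers the AP-1 site and the folded zipper shows no binding, it is reasonable to conclude that the basic region is required over the concentration range tested.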